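A microscopist mapping a surface with a hovering pipette naturally assumes that its height traces the sample's thickness. In scanning ion-conductance microscopy, however, the hovering gap depends on surface charge. Strongly charged supports look too low, so weakly charged layers on them look too thick, even after averaging scans at opposite voltages.

Whenever a reading combines the wanted quantity with another, samples that differ in the second seem to differ in the first.

**Worked case**

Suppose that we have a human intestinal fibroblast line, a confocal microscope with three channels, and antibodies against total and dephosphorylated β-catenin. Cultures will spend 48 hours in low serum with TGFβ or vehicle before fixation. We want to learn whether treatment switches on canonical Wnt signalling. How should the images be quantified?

The tempting measurement, nuclear brightness, is also a composite. Nuclear enrichment is our thickness, and cell-wide abundance is our gap. Cells that simply contain more protein would be misclassified as signalling. The microscopist can cancel the gap by comparing equally charged surfaces. Our unwanted contribution scales the signal, so we divide instead of subtracting.

TGFβ can raise fibroblast β-catenin everywhere, including its nuclear and dephosphorylated forms, while canonical transcription stays uninduced. Findings vary between laboratories and need checking locally. Assign the channels to DAPI, total β-catenin and a whole-cell stain. Subtract each compartment's secondary-only background, then divide nuclear mean by cytoplasmic mean for every cell. Use APC knockdown to establish that this ratio responds. If both compartments brighten under TGFβ while the ratio holds or dips, report accumulation without nuclear enrichment, and check the interpretation with a TOP/FOP reporter in the same serum.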